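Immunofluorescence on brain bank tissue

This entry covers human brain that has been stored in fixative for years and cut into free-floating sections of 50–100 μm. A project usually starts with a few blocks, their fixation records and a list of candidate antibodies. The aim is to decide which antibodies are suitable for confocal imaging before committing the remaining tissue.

1. Expose sections in phosphate-buffered saline to ultraviolet light for 18–24 hours, because autofluorescence hides weak signal.
2. Permeabilize, block and incubate in normally diluted primary for 72 hours at 4 °C.
3. If labeling is faint or superficial, give one or two more 72-hour rounds of fresh primary. This often rescues apparent epitope loss without retrieval or clearing.
4. For 100 μm sections, use three primary rounds and two two-hour secondary rounds, because the center labels last.
5. Check labeling throughout a confocal stack, since support for this schedule is mainly qualitative.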